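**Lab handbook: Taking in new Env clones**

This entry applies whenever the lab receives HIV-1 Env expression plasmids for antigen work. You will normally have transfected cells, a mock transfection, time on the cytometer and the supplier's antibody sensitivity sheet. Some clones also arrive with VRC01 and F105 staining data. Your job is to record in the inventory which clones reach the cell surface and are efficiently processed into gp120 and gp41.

1. **Establish expression with 2G12 and PGT121.** This choice matters most. Both bind outside the CD4 binding site with little regard to cleavage, and using two covers isolates lacking one epitope. VRC01 can miss plentiful, cleaved Env shielded by the 197 glycan, even when the sheet reports neutralization. F105 is then also near background, so their ratio is trustworthy only when VRC01 stains strongly.

2. **Titrate PGT151, PGT145, F105, b6 and 39F.** The first two favor cleaved trimers, while the three non-neutralizing antibodies reveal uncleaved or open protein. Do not substitute PG9, which may ignore cleavage.

3. **Normalize each antibody separately.** Divide its mock-subtracted signal by the mock-subtracted expression signal, so that scarce protein is not mistaken for hidden epitopes. Run cleaved and uncleaved standards against the same marker, because no universal thresholds exist.

4. **Classify without consulting VRC01.** Enter strong PGT151 with weak non-neutralizing binding as "retain", strong non-neutralizing binding as "drop", and expression with neither as "unresolved". Count PGT145 only in a clone's favor, since some cleaved Envs lack its epitope.

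5. **Pair every surviving clone with its cleavage-defective mutant.** Increased non-neutralizing binding at steady expression shows that the epitopes were there but concealed. The change need not be large.

6. **Verify by blot.** Immunoprecipitate from the plasma membrane fraction, which avoids intracellular precursor, using a cleavage-independent antibody known to bind the clone. Require gp120 with little gp160, and include an uncleaved lane. Shedding after soluble CD4 does not quantify cleavage. Never skip the blot, as this screen has been validated on few isolates.

7. **Restore VRC01 access if needed.** In a cleaved, poorly staining clone with the glycan, changing asparagine 197 to aspartate may help. Confirm preserved quaternary binding and low 17b to exclude trimer opening.

Record the verdict for membrane-bound Env only, because soluble forms may behave differently.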